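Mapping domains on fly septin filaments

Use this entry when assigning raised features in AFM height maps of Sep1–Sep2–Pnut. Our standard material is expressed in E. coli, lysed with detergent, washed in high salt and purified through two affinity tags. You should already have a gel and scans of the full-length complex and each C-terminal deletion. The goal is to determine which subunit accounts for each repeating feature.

1. Assay every construct for lipid before assigning anything. Bacterial lipid can apparently survive this kind of purification and form periodic clusters. A deletion removes a domain together with its cargo, so it cannot tell them apart.
2. Analyze chloroform–methanol extracts and a buffer blank by mass spectrometry. Search for phosphatidylethanolamine, phosphatidylglycerol and cardiolipin, the main host phospholipids, and for detergent, another possible source of clusters.
3. Record moles of phospholipid per mole of complex from phosphorus in the washed organic phase, because GTP and GDP inflate whole-sample readings. Use standards and a lipid spike to establish sensitivity and recovery.
4. Wash positive batches with CHAPS on resin, remove the detergent, and repeat the assay. Confirm complex integrity, since damage could also erase features.
5. Rescan with and without added lipid. Disappearance followed by restoration strongly supports lipid.
6. Label cautiously, because the case for septin-bound host lipid rests on imaging and deletions. Untested features that fuse and depend on a domain are putative lipid. Fixed, domain-sized features in assay-negative batches are probably protein.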